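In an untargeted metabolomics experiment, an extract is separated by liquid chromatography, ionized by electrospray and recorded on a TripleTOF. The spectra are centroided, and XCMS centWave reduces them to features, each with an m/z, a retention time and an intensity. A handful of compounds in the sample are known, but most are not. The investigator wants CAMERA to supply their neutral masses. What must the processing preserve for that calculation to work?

Each singly charged ion appears at m/z = M + a, with both the neutral mass M and the shift a unknown. A second, related ion identifies the shifts through their spacing. Such companions are usually weaker, so centWave's default prefilter, requiring three scans of at least 100, can remove most while protonated ions remain reassuringly visible. Hence, start with `prefilter = c(0, 0)`. Partners must also share a group, so keep shape correlation permissive. Because the threshold is absolute, test both prefilter settings on your files, scoring whether known compounds keep their companions.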